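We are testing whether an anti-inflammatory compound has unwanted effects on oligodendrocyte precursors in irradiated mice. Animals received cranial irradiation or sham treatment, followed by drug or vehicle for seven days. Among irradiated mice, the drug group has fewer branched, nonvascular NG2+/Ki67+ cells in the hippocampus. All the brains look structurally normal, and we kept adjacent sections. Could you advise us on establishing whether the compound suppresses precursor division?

An NG2+/Ki67+ count can contain dividing microglia, which often remain branched in structurally normal brain. Radiation can expand that population sharply, by something like eightfold one week after 10 Gy in young adult rats. A drug that merely restrains microglia could therefore appear to harm precursors. The size of this effect in mice is uncertain, so measure it in all four groups.

Costain adjacent sections for Iba1, NG2 and Ki67, and judge labeling around each nucleus in confocal stacks with roughly 0.5 µm steps. Tally all dividing Iba1+ cells separately as microglia or macrophages. Retain nonvascular NG2+/Iba1− cells as presumptive precursors, confirming with a separate NG2/Iba1/PDGFRα stain that almost all carry PDGFRα.

For each group, calculate c, the proportion of NG2+/Ki67+ cells positive for Iba1. Multiply your original drug-to-vehicle ratio by (1 − c_drug)/(1 − c_vehicle), and report both dividing populations per cubic millimeter. A decrease that survives correction supports reduced precursor proliferation. A decrease confined to Iba1+ cells points to microglia or macrophages.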